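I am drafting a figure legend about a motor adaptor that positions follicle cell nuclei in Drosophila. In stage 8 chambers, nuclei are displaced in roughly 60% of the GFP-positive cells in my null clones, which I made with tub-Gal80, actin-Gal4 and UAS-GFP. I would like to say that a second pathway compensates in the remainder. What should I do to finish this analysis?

Hold that claim, because the remainder may not be mutant. GFP can escape Gal80 from stage 6 onward. Evidence for this is thin, so look for green cells in matched stage 8 chambers lacking FLP.

Score your existing clones before stage 6. For stage 8, remake them using loss of ubiquitin-driven nuclear RFP. Damage can also erase nuclear markers, so dissect gently with needles, pipette only after fixation, and check twin spots and identically handled clone-free ovaries. Propose compensation only if these independently identified mutants still include cells with correctly placed nuclei.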